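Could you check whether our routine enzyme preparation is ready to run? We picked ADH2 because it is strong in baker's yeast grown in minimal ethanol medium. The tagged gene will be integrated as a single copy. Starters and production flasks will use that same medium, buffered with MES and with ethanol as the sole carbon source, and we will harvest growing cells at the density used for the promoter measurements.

Plasmid loss is the usual worry, but your gene is integrated. I also look twice whenever a measurement is carried between cultures, because earlier feeding can change later behaviour. For unknown reasons, a probiotic E. coli killed by serum after growth in rich broth can thrive in it after minimal medium.

Such surprises require different histories. With ADH2, the trouble comes when cells first exhaust glucose in minimal medium and then consume their own ethanol. Expression can be some thirtyfold below that on ethanol alone, and SSA1 becomes the better first choice for a two-day batch.

Your cells will have no glucose to exhaust. From starter to harvest, they will live as the measured cells did, so the ethanol figure is the relevant one. Keep ADH2 and run the preparation as written.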